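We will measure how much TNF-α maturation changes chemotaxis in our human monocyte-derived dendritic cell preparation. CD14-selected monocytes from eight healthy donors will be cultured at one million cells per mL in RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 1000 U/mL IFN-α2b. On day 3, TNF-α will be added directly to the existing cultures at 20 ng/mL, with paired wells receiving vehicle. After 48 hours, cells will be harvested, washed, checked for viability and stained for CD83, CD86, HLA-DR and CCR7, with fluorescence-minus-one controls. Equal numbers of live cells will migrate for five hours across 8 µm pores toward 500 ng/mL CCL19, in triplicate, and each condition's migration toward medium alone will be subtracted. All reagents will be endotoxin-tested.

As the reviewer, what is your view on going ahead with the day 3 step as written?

Adding TNF-α directly to the existing cultures means that IFN-α2b is not withdrawn, so the cells may experience it for five days in all. Monocytes differentiated with GM-CSF and interferon tend to be partly mature by day 3, and the vehicle wells may already express some CD83 and CCR7. This could leave less room for TNF-α to increase migration. It would be a flaw if the aim were to compare mature with wholly immature cells, but the applicants ask what TNF-α adds in their own preparation. The paired wells share the same interferon exposure and culture age, so even a small difference would answer that question. Washing on day 3 would introduce cytokine withdrawal and alter the preparation under study.

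The 48-hour exposure also needs weighing, since longer stimulation does not improve dendritic cells indefinitely. CCR7 and migratory capacity generally develop over one to two days, whereas prolonged activation can end in cell death. A dose of 20 ng/mL for 48 hours is a reasonable choice within that window. The viability check would expose substantial toxicity, and loading equal numbers of live cells keeps cell death from being read directly as poor chemotaxis. The staining panel will help distinguish an already mature control from a failure to mature.

Other sources of a misleading difference are covered. Endotoxin testing makes unintended maturation by contaminated reagents unlikely, and washing at harvest limits cytokine carryover into the assay. TNF-α could change random motility, which matters with 8 µm pores over five hours, but each condition has its own medium-only value subtracted. CCL19 at 500 ng/mL is probably near the top of its effective range, so the result will describe migration toward a strong cue rather than sensitivity to a weak one. That is a legitimate measure of chemotaxis and has no bearing on how TNF-α should be added.

I cannot predict the size of the effect, but I am fairly confident that this comparison, paired across eight donors, will measure it fairly. I recommend going ahead with the day 3 step as written.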